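An exercise physiologist naturally assumes that water drunk and not passed as urine has been retained. Yet concentrated milk drinks can leave unabsorbed carbohydrate in the bowel, holding water that departs in stool. The subtraction credits that water to rehydration.

A biochemist may likewise weigh out arginine-rich calf histone, a preparation of DNA-packing proteins, and record it as histone H3. Because related histones purify together, the powder can consist mostly of others. In both cases, a total is named after just one contributor.

**Exercise**

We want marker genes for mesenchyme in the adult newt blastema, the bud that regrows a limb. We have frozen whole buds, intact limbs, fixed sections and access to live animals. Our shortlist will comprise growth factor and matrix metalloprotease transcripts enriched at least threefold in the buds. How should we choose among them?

**Solution**

The shortlist rests on a sum over several sources, and assigning a sum to one source exaggerates it whenever the others contribute. Bud RNA corresponds to the missing water or weighed powder, and mesenchyme to retained water or H3. The uncounted contributor is blood, so a supposed mesenchymal marker might really mark red cells.

Newt erythrocytes are nucleated, can express TGFβ1, BMP2 and matrix metalloproteases, and can accumulate in adult blastema vessels. Findings differ between laboratories, so test your own candidates. Assay each in whole blood beside both tissues. If blood is positive, repeat on purified erythrocytes, including controls without reverse transcriptase. Then perform in situ hybridization at the sampled stage, identifying red cells and vessel walls. Choose genes whose transcripts lie in mesenchyme outside vessels and are absent from erythrocytes.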